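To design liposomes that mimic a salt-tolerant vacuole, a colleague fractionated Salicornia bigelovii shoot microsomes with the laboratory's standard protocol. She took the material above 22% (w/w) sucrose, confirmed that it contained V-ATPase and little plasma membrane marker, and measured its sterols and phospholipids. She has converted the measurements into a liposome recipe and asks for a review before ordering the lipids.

Hold the order until the analysis has been repeated on the main tonoplast population. A clean blot does not show how much tonoplast was recovered. In this tissue the bulk bands near 1.11–1.13 g/mL, whereas her cushion retains only material lighter than about 1.09. Because density depends on composition, that light remnant may give the wrong recipe.

She should separate fresh microsomes through continuous 20–45% sucrose for about 14 hours at 100,000 × g and 4°C. After collecting twelve equal fractions, she should record their refractometer readings and quantify V-ATPase in each. A fraction's share is its signal per microliter times its volume, divided by the sum across fractions and pellet. She can pool the peak directly or bracket it with two sucrose layers for larger batches.

The expected position, around 26–31% sucrose, is only an estimate, so her readings should decide. Thylakoid, plasma membrane, endoplasmic reticulum and mitochondrial markers also need checking, since each contaminant would contribute its own lipids.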